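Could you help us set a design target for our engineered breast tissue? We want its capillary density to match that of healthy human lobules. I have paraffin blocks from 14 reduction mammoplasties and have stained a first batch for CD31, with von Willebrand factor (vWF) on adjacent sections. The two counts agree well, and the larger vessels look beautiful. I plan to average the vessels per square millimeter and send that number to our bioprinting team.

A vessel enters your count only when it carries enough antigen to be seen. In healthy lobules, most capillaries can show CD36 but neither CD31 nor vWF, unlike larger vessels and carcinoma vessels, which are typically CD31-positive and CD36-negative. Your stains could therefore agree while both leave your target far too low. Not every laboratory finds this, so begin with a few blocks.

1. Label CD36 and CD31 together in different colors, with vimentin to help rule out plasma cells. Optimize CD31 on lobular capillaries, and take cutoffs from controls without primary antibody.
2. Trace stroma inside and between lobules separately, choosing fields anatomically.
3. Disregard fat cells, which also carry CD36. Check the remaining CD36-only structures for a laminin sleeve, a single row of red cells, and junctions with CD31-positive vessels.
4. If they pass, score all donors, tallying each vessel with either marker once, together with its pericytes.
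5. Record each staining class's share at several cutoffs. The CD36-only share is what CD31 misses.

Send the printing team the combined intralobular count divided by intralobular stromal area.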